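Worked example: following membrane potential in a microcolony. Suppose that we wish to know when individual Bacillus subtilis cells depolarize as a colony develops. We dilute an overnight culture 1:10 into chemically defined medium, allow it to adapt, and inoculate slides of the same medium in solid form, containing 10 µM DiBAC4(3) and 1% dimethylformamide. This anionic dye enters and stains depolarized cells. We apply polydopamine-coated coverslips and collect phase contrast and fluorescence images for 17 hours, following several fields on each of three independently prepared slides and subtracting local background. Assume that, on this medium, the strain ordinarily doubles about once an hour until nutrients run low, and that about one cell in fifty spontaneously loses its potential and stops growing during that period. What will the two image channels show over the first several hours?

A cell arriving on the slide has already adapted to the same medium, so the transfer should cause at most a short lag. It meets 1% dimethylformamide, which is ordinarily tolerated, and a polydopamine surface that lacks the strong membrane-disturbing charge of polylysine.

It then sits in dye for hours, which raises the possibility of growth inhibition. For that to matter, enough dye would have to reach the membrane or cytoplasm to disturb metabolism. Cationic potential dyes can do so because energized cells concentrate them heavily. DiBAC4(3) is anionic, however, and a potential of roughly −120 mV holds its free internal concentration about a hundredfold below that outside. A healthy cell thus largely excludes it, and substantial uptake follows depolarization. Marked inhibition at 10 µM is unlikely, and a dye-free slide would confirm the doubling time.

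As the cell's descendants multiply, they compete for oxygen and nutrients beneath the coverslip, and oxygen shortage can depolarize B. subtilis. With sparse seeding and the usual air space around the pad, this should matter mainly in the later, crowded colonies.

Over the first several hours, phase contrast should therefore show cells elongating and doubling about hourly, giving roughly 8 to 32 cells per founder after three to five hours of growth. Most will remain dim in the fluorescence channel. About one in fifty will stop growing and brighten within minutes of losing its potential, while its neighbours continue dividing. Many small colonies will contain no bright cell at all.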